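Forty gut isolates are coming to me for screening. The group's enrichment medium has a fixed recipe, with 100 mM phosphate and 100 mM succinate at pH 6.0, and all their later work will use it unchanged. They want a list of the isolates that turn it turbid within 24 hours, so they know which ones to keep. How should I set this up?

I should simply inoculate the medium as written and score growth. I'll use replicate tubes with comparable inocula, uninoculated blanks, and a tube of each isolate's usual broth to show that it was alive. I'll set the turbidity threshold beforehand.

The recipe did make me pause. In *C. difficile* DSM 12056 around pH 6, these amounts of phosphate and succinate are harmless separately and strongly inhibitory together. If I had to say what succinate itself does, a buffer-only control would be inadequate. I'd need cultures with and without it across several phosphate concentrations, with pH tracked.

But nobody is asking which ingredient is responsible. The group will use exactly this medium, so an isolate held back by the combination is just as unsuitable as one held back by anything else in it. Diluting the buffer would have me screening a medium they'll never use, and might pass isolates that later fail. I'll run the single recipe and report each isolate as growing or not growing in it.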